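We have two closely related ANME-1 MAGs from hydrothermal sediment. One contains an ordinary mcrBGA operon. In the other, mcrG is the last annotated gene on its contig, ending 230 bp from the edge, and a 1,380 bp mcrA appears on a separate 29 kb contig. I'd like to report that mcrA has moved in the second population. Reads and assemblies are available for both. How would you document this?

Search those last 230 bases for the start of another mcrA. Compare all six frames with the full-length McrA from your first MAG, and align the nucleotides too. Gene callers can overlook such a remnant, making a gene seem to have left its operon. Your 1,380 bp gene may be the additional, truncated copy that some ANME-1 carry.

Next, establish whether that gene is internal to its contig and bracketed by XerC/XerD-type integrases. Map it and any remnant onto the complete gene. If they occupy the same positions but have different neighbors, you have evidence for two loci. If it runs off the contig and complements the remnant, consider a single split gene.

Validate the junctions using reads and the assembly graph, and compare the contigs' depth and taxonomy.

Should both the remnant and the integrases turn up, replace the relocation claim with "a probable mcrBGA operon interrupted by assembly, with a separate truncated mcrA." Support for this layout is limited to MAGs, so PCR or long reads would be worthwhile. Duplication by a mobile element remains a hypothesis.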